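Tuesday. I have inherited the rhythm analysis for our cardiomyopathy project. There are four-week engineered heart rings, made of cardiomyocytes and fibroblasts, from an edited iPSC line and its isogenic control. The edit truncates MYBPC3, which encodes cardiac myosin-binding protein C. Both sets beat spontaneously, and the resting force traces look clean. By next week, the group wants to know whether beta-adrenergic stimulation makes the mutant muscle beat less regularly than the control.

Is a drug in the bath enough here? It can mislead when the affected gene also works in sympathetic neurons. With KCNH2, for instance, the nerves themselves can be hyperactive, and isoprenaline bypasses them. That would call for fusing on variant-carrying sympathetic organoids and activating them with nicotine under atropine.

Our gene, though, encodes a cardiac sarcomere protein. The defect sits in the muscle I already have, and the question concerns that muscle's beta-adrenergic response. Isoprenaline tests this directly, so I will use the existing rings.

I will titrate calcium to half-maximal contraction, record spontaneous beating, add 1 µM isoprenaline and record again. Some rings of each genotype will get vehicle to reveal drift. For every ring I will calculate rate and the standard deviation of interbeat intervals over equal windows, then compare the changes between genotypes. I also need to read the traces, since smooth acceleration can widen the spread without any extra beats.

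Whichever way it comes out, I will report it as the muscle's response to beta-adrenergic stimulation. I can book the baths for tomorrow.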